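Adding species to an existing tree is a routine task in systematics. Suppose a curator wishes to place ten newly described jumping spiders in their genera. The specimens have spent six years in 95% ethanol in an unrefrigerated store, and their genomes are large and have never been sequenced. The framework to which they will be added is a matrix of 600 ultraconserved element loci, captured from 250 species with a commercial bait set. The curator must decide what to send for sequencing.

The choice of molecule follows from the loci required. When a project needs thousands of coding genes from large genomes, capture is restrictive, and RNA is worth trying first because it can survive years in strong ethanol. Here, however, the comparison rests on 600 loci for which baits already exist. Additional genes would have no counterparts in the matrix and would contribute little to placement. Standard DNA capture is the right choice.

Remove one or two legs from each spider and retain the body as a voucher. Extract DNA, measure its quantity and fragment sizes, and shear only if necessary. Prepare indexed libraries, enrich them with the same baits used for the framework, and sequence paired ends. Assemble the reads, match contigs to the probes, and discard suspected paralogs. Then add the sequences to the existing alignments, trim unreliable regions, and infer the tree with branch support.

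Before accepting a placement, check how many loci that specimen contributed. A poorly represented species may need a second extraction or library.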